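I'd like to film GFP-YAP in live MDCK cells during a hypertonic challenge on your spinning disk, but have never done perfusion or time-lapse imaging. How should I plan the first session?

Book about three hours with staff assistance and aim for one good movie. I'd add the hypertonic medium by hand this time, and save perfusion for washouts or repeated pulses.

Seed two days ahead in four 35 mm dishes with #1.5 glass bottoms, aiming for 50 to 70% confluence, since crowding drives YAP out of the nucleus. Bring warm phenol red-free medium with your usual serum, plus the same medium containing 400 mM sorbitol. A far-red DNA dye helps with segmentation.

Prewarm the enclosure for an hour to 37°C, with humidity and 5% CO2. Use a 40x or 60x objective with hardware autofocus, and pick three fields of modestly expressing cells. Start with low 488 nm power, 100 to 200 ms exposures and five to seven slices 1 µm apart, because cells change height as they shrink.

Image every 30 seconds for ten minutes, gently add 1 mL of sorbitol medium to 1 mL in the dish for 200 mM final, and continue for an hour. For condensates, which form within seconds, film one field every two to five seconds.

Practice adding liquid without touching the dish first, then run a plain-medium control. If those cells bleb or fade, reduce the light. Afterward, measure background-subtracted nuclear-to-cytoplasmic ratios, since shrinkage alone brightens GFP.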